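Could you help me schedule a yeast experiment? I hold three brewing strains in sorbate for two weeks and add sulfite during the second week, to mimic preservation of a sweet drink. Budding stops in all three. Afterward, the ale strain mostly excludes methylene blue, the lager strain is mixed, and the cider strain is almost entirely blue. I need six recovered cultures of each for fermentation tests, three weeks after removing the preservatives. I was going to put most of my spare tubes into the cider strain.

Hold off on allocating the spares until you have piloted regrowth. An unstained yeast cell may be unable to bud again, while a few competent cells in a blue population can fill a tube. Your ale strain could turn out to need the most spares.

First, put about twelve independent tubes per strain through your exact schedule, with sorbate-only controls. Record absolute unstained counts, wash the cells, and transfer them to fresh medium.

Next, look weekly for budding and rising cell numbers. Check that controls recover and that positives grow when subcultured. For each strain, let p be the fraction regrown by day 21, and calculate its binomial interval. Keep the negatives a few more weeks to see whether a later deadline would help.

Finally, find the smallest n for which 1 − BINOM.DIST(5, n, p, TRUE) reaches 0.95 in a spreadsheet. This gives eight tubes at p = 0.9 and 40 at p = 0.25. Try the lower end of your interval too.

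I cannot say whether staining misleads with these preservatives, but the pilot will tell you.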